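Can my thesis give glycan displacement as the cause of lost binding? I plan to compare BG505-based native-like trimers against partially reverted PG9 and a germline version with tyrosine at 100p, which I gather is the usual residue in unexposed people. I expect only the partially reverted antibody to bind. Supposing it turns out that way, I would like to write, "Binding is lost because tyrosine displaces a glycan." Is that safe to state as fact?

No. The binding pattern is known in vitro for these trimers, but its cause is less certain. Glycan displacement by the tyrosine together with a neighboring germline residue probably contributes. However, the germline and mature structures involve antibodies that differ at many positions, bound to slightly different engineered trimers. The neighbor, or some other difference, could account for most of the loss.

You can be firm about why you chose tyrosine. When PG9-like, 30-residue HCDR3s from unexposed people are searched with 100p left as a wildcard, counting clonotypes once per donor, it outnumbers both mature asparagine and D-encoded threonine. Using either of those could misrepresent the cells a vaccine must reach. Describe the construct as practical for screening, without implying that it is proven to deliver better immunogens. Any hits still need testing on diverse natural precursors, which they may fail to bind.

If your results match your expectation, write: "Binding to the repertoire-informed germline was undetectable. Displacement of a glycan by tyrosine 100p and a germline neighbor likely contributes, although other differences could be mainly responsible."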